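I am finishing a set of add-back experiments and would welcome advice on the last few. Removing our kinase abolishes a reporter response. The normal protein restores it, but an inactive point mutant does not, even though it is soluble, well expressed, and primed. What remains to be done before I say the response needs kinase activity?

Equally inactive mutants can differ in what else they retain. PKCα D463H largely preserves or exaggerates normal cellular behavior, whereas D463N, also primed, departs from it and has over a thousandfold weaker ATP binding than wild type. Your mutant could likewise have lost a conformation-dependent function.

Above all, make a second inactive substitution. Determine ATP and ADP affinities for both mutants and wild type by titration, then approximate ATP loading as [ATP]/([ATP] + Kd). See which mutant best preserves stimulus-induced turnover and fractionation, and rely on it most. Rerun the reporter with all constructs at equal protein levels, including an empty-vector control.

Should either mutant restore the signal, catalysis is unnecessary under those conditions. Test for an excessive response at native abundance, which might mean a bypass. Should both fail while one is regulated properly, seek confirmation with an acute inhibitor, whose own conformational effects need considering.

Not every lab sees such allele differences, so treat these experiments as your check on whether they occur in your kinase.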